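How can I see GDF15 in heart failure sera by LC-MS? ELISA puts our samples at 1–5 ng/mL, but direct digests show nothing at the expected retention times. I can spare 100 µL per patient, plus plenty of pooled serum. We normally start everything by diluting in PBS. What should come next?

Change that first step to pure water, then precipitate with 60% acetonitrile. This removes most of the abundant protein while small proteins stay dissolved. With PBS, the extra salt makes GDF15 fall out at lower percentages, so you lose it as the albumin clears. A gentler 50% leaves too much albumin. Urea may do likewise, and the solvent already provides partial unfolding.

Mix your 100 µL with 100 µL of water and 300 µL of acetonitrile. Give it 10 minutes in a sonic bath at 20 °C, spin at 12,000 × g for another 10, and vacuum-dry the liquid. Near 1 ng/mL, plan on an additional size-exclusion step.

The salt effect is not well quantified, so use your pool to test every five points from 45% to 70%. Stain for albumin and blot for GDF15 in supernatant and pellet, then pick the lowest percentage that parts them. Failing that, dilute further with water. Check recovery with intact GDF15 added before versus after precipitation, and do not assume close agreement with ELISA.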